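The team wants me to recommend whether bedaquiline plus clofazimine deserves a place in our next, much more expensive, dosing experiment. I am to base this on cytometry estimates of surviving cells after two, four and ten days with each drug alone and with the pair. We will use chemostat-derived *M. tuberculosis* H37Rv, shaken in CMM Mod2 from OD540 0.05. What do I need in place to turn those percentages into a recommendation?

Everything rests on the untreated baseline. Young cultures in this system read about 90–95% calcein-only when stained with calcein violet-AM and Sytox green and then fixed. If I excuse a much lower figure as an effect of the envelope or formaldehyde, I distort every drug comparison built on it.

The baseline also moves. After about four days the calcein-only fraction falls, mainly through cells becoming double-positive, and this begins while colony counts are still increasing. Comparing day ten with day zero would count ageing as drug action.

My procedure will be as follows.

1. I will prepare unstained, single-stained and heat-killed controls, plus untreated cultures matched in age to every harvest.
2. I will freshly dissolve one aliquot of calcein violet-AM (Invitrogen C34858) in 25 µl DMSO. Each 100 µl of culture gets 0.5 µl of that and 1 µl of 20 µM Sytox green, followed by 1 hour at 37°C in darkness.
3. I will spin at 2,885 × g for 2 minutes and resuspend in HBSS with 4% formaldehyde for 30 minutes. Samples leave containment only under our validated inactivation rules.
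4. I will collect 10,000 events with a scatter gate, reading calcein at 405 nm excitation through 450/50 and Sytox at 488 nm through 530/40.
5. I will place the calcein threshold using unstained cells, the live gate's Sytox boundary around stained young untreated cells, and the dead gate around stained heat-killed cells. A young control far below 90% sends me back to gates, culture age, dye freshness and clumping.
6. I will plate every arm, because drug-exposed cells can stay calcein-positive without forming colonies.

For each day, I will divide each treated calcein-only fraction by that day's untreated fraction and show it beside the colony counts. I will recommend the pair for its killing only if it lowers colony counts beyond the better single drug.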